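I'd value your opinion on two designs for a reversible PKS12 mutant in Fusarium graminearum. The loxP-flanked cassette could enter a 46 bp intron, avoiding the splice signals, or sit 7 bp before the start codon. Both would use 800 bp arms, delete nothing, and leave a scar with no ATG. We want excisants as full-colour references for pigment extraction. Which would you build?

The usual objection to an upstream scar is a false translation start, but yours contains no ATG.

What separates the designs is where the residue of the edit ends up. Inside a short segment that must be precisely removed, extra bases can reduce a gene's output, probably by making removal less efficient.

Your first design puts at least 34 extra bases into just such a segment. Its excisants could make too little pigment, inflating every sample you express relative to them.

Build the second. The cassette can eliminate colour from both sites, but a short-intron scar can leave a substantial defect even with splice signals spared, while the upstream scar can allow nearly normal colour. The evidence is visual and other labs have had mixed results, so confirm it with your extraction. Grow several genotyped excisants, the disruptant and the wild type from equal inocula, and compare early and late harvests before adopting a reference.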